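To rank enzyme treatments for Fabry disease, researchers measure how much of a stored lipid remains in mouse kidney. Some forms fall with treatment, while hydroxylated forms hardly respond, for reasons unknown. Their sum understates the difference between treatments. In general, a combined measurement cannot be predicted from its responsive part alone.

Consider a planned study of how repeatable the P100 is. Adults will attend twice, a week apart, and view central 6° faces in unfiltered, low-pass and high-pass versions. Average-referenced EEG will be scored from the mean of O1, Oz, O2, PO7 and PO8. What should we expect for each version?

The five electrodes correspond to the lipid forms, except that some may actively oppose the others. High-pass faces can make O1, Oz and O2 negative in the P100 window, probably through an overlapping negativity tied to fine detail. If so, expect two ordinary peaks and a high-pass peak reduced by an unknown amount. Its latency might even seem highly repeatable because the software picks the window's edge at both visits.

Results vary among laboratories, so check for this by plotting each version at each site. Averaging the versions together can hide it. Score all three at PO7 and PO8, provided that each peaks positively there. No order of true amplitudes or latencies can safely be forecast. Begin with a shared window of 60 to 140 ms, and carry it further if needed to leave room around every peak.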